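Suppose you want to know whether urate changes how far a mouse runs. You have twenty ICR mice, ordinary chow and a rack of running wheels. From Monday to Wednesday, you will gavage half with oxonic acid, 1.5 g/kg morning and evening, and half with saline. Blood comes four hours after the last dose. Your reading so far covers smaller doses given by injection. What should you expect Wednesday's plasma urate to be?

Most people scale up from the injections and predict a tripling, but effects don't transfer across routes that way. Your treated mice may look just like your controls. Even with 1.5 g/kg inosine in every dose, expect only around 120 µM.

Can the inhibitor ever work alone by mouth? Yes, a week at 250 mg/kg daily can raise urate in Kunming mice, though kidney injury comes with it. Labs get mixed results, so check yours. Before anyone runs, pilot your regimen against saline, drawing blood at roughly one, two, four and eight hours.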